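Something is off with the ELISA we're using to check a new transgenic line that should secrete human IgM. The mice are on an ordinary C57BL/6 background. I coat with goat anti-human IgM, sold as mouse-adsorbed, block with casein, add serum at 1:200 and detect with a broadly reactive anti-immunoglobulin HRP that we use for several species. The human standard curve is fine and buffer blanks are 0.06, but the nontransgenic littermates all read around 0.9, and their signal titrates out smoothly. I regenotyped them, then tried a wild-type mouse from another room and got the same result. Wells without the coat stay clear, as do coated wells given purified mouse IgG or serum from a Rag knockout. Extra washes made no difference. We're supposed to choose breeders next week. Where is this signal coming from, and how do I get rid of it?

The signal is almost certainly the mice's own IgM, caught by the coat and detected by your broadly reactive conjugate. The Rag serum shows that it depends on immunoglobulin, the uncoated wells show that it needs the coat, and purified IgG is negative. "Mouse-adsorbed" often means adsorbed against mouse IgG, which can leave antibodies that recognize the mouse mu chain.

I'd change the detector first:

- Use an anti-human IgM HRP with verified lack of reactivity to mouse IgM, ideally a monoclonal. Only use anti-human light chain if your transgene supplies one.
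- If background persists or human IgM spikes recover poorly in wild-type serum, replace the coat with a human-specific monoclonal too, since mouse IgM can still compete for capture.
- To confirm the cause, run purified mouse IgM at about 1 µg/mL in the current assay. If that is negative, coat with normal goat IgG to check for mouse antibodies against goat, which 1 to 5% goat serum in the diluent should block, provided your detector ignores goat.

Make standards in 1:200 wild-type serum and set the cutoff at three standard deviations above the mean of several nontransgenic littermates.

If reagents won't arrive in time, shortlist breeders by genotype and freeze serum to confirm secretion. Don't simply subtract 0.9, because the transgene may itself suppress mouse IgM.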